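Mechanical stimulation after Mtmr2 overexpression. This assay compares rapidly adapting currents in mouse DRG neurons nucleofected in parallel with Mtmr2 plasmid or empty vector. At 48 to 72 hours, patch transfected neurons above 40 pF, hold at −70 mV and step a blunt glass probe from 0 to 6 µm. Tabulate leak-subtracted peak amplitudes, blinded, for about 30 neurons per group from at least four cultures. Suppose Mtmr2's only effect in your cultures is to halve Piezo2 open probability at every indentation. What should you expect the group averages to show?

I start from current being channel number times open probability times unitary current. At roughly 2 pA per channel, a 1 nA peak represents 500 open channels, and halving open probability leaves 250.

Could cell size obscure that? If capacitance varies by roughly 25% among these large neurons, two groups of 30 will typically differ in mean size by about 6 or 7%. Hiding the effect would need a twofold imbalance, and Mtmr2 doesn't change size here, so raw amplitudes are adequate.

Could the clamp compress the difference? With roughly 5 MΩ of residual series resistance, 1 nA costs 5 mV of a 70 mV driving force, moving the ratio only to about 0.52. I also wonder about other channels, but Piezo2 carries most rapidly adapting current in these neurons. A residual 10 to 20% would bring the ratio to 0.55 to 0.6.

I expect the Mtmr2 group's mean peak to be about half the control mean, or slightly above half, at each indentation that evokes a clear current. The absolute gap should widen towards 6 µm, with the curve keeping essentially the same shape.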